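Paired antibodies are used to locate cleaved proteins in cells: one recognizes every form, and the other only the precursor. Structures stained by the first alone are called cleaved. Yet that pattern also occurs without detectable cleavage, possibly because a fold or partner shields the precursor's site. If so, concealment is passing for breakage.

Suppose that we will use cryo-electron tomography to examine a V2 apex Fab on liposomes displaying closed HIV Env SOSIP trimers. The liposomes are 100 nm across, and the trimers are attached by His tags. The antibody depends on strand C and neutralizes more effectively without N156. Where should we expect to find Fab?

Detection again requires an exposed site, so the most compact form is the likeliest to be missed. Closed trimer resembles the shielded precursor, with adjacent protomers as the probable shield. We should suspect that trimers will stay bare and only stray protomers will carry Fab, falsely implying that binding breaks them.

The Fab may instead require occluded-open trimers, which spread while staying assembled. In negative stain, removing N156 can reveal such complexes for antibodies that neutralize better without it. On liposomes, this needs testing. Make stabilized N156Q Env, retaining N160. Check PGT145 binding before purifying with it and verify intact trimers by EM, because some N156 mutants bind poorly and misassemble more often. Then add Fab to parent and mutant liposomes. If opening helps, more mutant trimers should carry it.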